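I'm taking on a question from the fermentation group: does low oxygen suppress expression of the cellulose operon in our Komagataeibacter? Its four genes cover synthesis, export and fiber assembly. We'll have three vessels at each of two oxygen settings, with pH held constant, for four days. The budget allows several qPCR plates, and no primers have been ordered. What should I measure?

The word "operon" makes four measurements sound interchangeable. All it really tells me is that the genes can be copied onto one RNA. Their levels might still drift apart under stress, if a second promoter wakes up, say, or one end of the message decays faster.

If the export transcript rose while the synthase transcript fell, I could hand the group either "induced" or "suppressed", depending purely on my primer order. Averaging the two might give them "unchanged". My grounds for suspecting this are thin, coming from cyanobacteria short of nitrogen, so I need a design that would reveal it here.

Co-transcribed genes can give opposite answers, and each result counts only for its own gene until agreement is shown. I'll order four primer pairs and sample at a fixed hour daily, restoring oxygen for the last day. Every sample also gets cell counts and cellulose per cell.

I'll plot four curves with confidence intervals. Where two seem to separate, I'll check whether their Cq difference shifts with oxygen, which cancels reference-gene error, and confirm with a second amplicon before reporting them individually.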